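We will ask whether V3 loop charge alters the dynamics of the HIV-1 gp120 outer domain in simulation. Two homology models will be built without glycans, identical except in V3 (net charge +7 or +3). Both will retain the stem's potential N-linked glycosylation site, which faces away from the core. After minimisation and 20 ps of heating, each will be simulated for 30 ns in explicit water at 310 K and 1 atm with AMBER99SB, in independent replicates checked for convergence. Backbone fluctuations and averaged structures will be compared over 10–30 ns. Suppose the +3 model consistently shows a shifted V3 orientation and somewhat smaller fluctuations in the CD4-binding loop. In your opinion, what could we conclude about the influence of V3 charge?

I start with what AMBER99SB was developed on: small peptides and compact, unglycosylated proteins. Using it in short simulations quietly assumes a good starting structure, motions that relax quickly, and a surface facing mostly water. The gp120 core is reasonably compact, but V3 is flexible and the native surface is heavily glycosylated.

So could the missing V3 glycan create the result? A sugar chain can restrict a loop's orientations and damp its motion. However, both models lack it, so its absence cannot by itself be the difference between them. To overturn the result in glycosylated protein, it would have to block the shifted orientation or interact very differently with the two loops. With the site facing away from the core, I would expect it to modify amplitudes more than abolish the response. It limits extrapolation while leaving the comparison intact.

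Next I wonder about sampling, since a long loop can remember its starting pose beyond 30 ns. That would matter if the difference rested on one trapped trajectory. Consistency across independent, convergence-checked replicates makes this unlikely for the local motions measured, although slower rearrangements remain unsampled.

Finally, changing charge means changing side chains, so packing could contribute. Four charge units are a substantial perturbation on an exposed loop, making electrostatics the likeliest driver, though one sequence pair cannot establish that net charge matters regardless of position.

I would conclude that, in these unglycosylated models on this timescale, the substitutions lowering V3 charge from +7 to +3 reorient V3 and modestly reduce CD4-binding loop mobility. Because everything else is identical, this supports V3 acting as an electrostatic modulator of outer-domain dynamics beyond the loop itself. Effects on receptor binding or antibody sensitivity in the native trimer would remain hypotheses.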